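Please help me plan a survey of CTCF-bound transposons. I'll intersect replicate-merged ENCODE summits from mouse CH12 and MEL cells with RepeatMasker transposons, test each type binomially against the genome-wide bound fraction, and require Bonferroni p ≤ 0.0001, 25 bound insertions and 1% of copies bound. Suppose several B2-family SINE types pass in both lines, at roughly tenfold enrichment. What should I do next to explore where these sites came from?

A genome-wide binomial background treats all insertions as equally likely to be bound, although they differ in length, mappability and chromatin setting. That could shuffle borderline types on or off your list. It is very unlikely to create tenfold enrichment in both lines with your count thresholds, especially for short B2 elements, where poor mappability tends to lose peaks. B2 elements are also established carriers of mouse CTCF sites, so go ahead with these types.

First, align bound copies to each subfamily consensus and map the summits onto it. A pile-up over one CTCF motif would suggest that the element brought the site with it. Next, compare motif scores in the consensus, bound copies and unbound copies, to distinguish an inherited motif from one completed by later mutations. Finally, date the insertions using divergence from consensus and presence at orthologous positions in rat and other mice, with human as an outgroup. Together, these will show which expansions spread the sites and roughly when.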